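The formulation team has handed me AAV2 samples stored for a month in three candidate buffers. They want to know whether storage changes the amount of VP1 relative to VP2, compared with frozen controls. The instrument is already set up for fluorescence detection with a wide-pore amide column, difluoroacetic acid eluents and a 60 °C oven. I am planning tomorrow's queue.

Before queuing anything, I will bring the column down to about 25 °C for stored samples and controls alike. Cooling sharpens the distinction between VP1 and VP2 in amide-HILIC. Left hot, they overlap, and their measured ratio may sink to around half, with VP2 falsely leading. That would resemble VP1 loss, and the traces could still show three reproducible peaks. This setting has had little testing, so I will also run one control at 45 and 60 °C to verify that the cool run has the deepest valley between them.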